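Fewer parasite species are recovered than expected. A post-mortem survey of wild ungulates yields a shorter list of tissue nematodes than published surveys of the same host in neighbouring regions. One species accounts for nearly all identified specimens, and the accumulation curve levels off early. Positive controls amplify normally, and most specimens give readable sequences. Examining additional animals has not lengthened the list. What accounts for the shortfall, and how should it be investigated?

The likeliest cause is a collection method that finds only the conspicuous species. Searching for nodules misses worms lying free in connective tissue or in parts removed before inspection. In red deer, for example, Onchocerca skrjabini lies free around the carpal and tarsal joints. Skinning also tends to separate the nodule formers, with O. jakutensis coming away on the hide and O. flexuosa staying in the fascia of the back muscles, so searching only one surface can miss a common species.

First compare your protocol with the published ones, listing where each missing species lives and how it was recovered. Then examine 10 to 20 older animals intensively, searching the skinned carcass before trimming and retaining hides, heads and lower legs. Dissect the relevant sites under magnification, soak tissue in saline at 37°C for a few hours or at room temperature overnight, and inspect the sediment. Include skin snips from several regions, since microfilariae can reveal adults you missed.

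The next possibility is that other species are collected but go unrecognised. This happens when only the best specimens are sequenced, worms are pooled, or the marker is too conserved. Type individual worms from every anatomical site with cox1 and 12S, check morphology, and inspect traces for mixed peaks. Good sequencing success argues against a general laboratory fault, but retry the failures with different primers, as they may be the missing species. This is the quickest check because it uses material already held.

Finally, the difference may be real, reflecting younger hosts, habitat or vectors, or the published lists may pool many years and include synonyms. Compare like ages and seasons, and reconcile the names.

New species from intensive dissection indicate collection bias, while new species among stored specimens indicate an identification problem. If neither appears, use deep amplicon sequencing of skin and blood. Should that agree, report a species-poor community and state the tissues searched. About 60 negative animals put prevalence below 5% with 95% confidence, assuming reliable detection.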